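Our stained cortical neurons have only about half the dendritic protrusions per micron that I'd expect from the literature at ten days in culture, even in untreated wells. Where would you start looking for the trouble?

I'd start with whether your method preserves and shows them. At ten days most protrusions are thin filopodia, and published counts often come from GFP-filled neurons, sometimes imaged live. Check that your reference used a comparable label and counted filopodia as well as spines.

The label is the first suspect. MAP2 and tubulin largely miss protrusions, and PSD-95 misses many immature ones. Use phalloidin in sparse cultures, or transfect membrane-targeted GFP around day seven. Image with a 60x or 100x oil objective, roughly 100 nm pixels and 0.3 µm steps, exposing for the protrusions even if the shaft saturates.

Next comes fixation, because cold solutions, PBS prewashes and methanol can all cost you filopodia. Use fresh 4% PFA with 4% sucrose at 37°C for 10 to 15 minutes, and wash gently without draining the wells completely.

The quickest way to separate these is to image a few GFP-labelled dendrites live, then fix, stain and count the same stretches. If the GFP protrusions disappear, it's fixation, so try adding 0.1% glutaraldehyde or collect your data live. If they survive but your usual stain misses them, it's the label.

If counts are low even live, your cultures are probably maturing more slowly. Match the paper's plating density, try glial support, and compare days 10, 14 and 17.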